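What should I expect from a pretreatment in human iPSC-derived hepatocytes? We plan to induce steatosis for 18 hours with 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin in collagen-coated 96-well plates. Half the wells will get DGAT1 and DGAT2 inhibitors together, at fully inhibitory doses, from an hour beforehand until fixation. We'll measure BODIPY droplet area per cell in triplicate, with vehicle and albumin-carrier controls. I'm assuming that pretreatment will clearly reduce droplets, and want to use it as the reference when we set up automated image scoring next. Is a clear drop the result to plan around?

What has to happen for the BODIPY area to fall? The induced droplets must consist mostly of new triglyceride, and the inhibitors must stop its synthesis. DGAT1 and DGAT2 carry out that final step in hepatocytes. Could one cover for the other? That matters with a single inhibitor, but here both are fully blocked before the fatty acids arrive and stay blocked until fixation.

Could the droplets hold something else? BODIPY also stains cholesteryl esters, and thapsigargin can disturb sterol handling. But the added load is fatty acid, so I expect triglyceride to dominate. Thapsigargin may also reduce lipoprotein export. Does that bypass the block? No, because retained triglyceride still has to be made first. Older droplets and sterol esters should leave some background without erasing the difference.

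Will there be enough signal to suppress? Palmitate alone is stored rather poorly, and the oleate dose is small. Still, hepatocytes esterify fatty acids readily, and ER stress favours their accumulation. Eighteen hours should be enough. The vehicle and albumin wells will reveal a weak induction anyway.

Could toxicity fool the measurement? Blocking storage may add to the stress from palmitate and thapsigargin. Yet area per cell allows for moderate cell loss. Severe loss or rounding would be obvious in the same images used to count cells. I don't see a likely route by which it would silently hide the effect.

So yes, I would plan around a clear drop, and I am fairly confident of it. I expect pretreated wells to lie near the carrier baseline, though I can't predict the exact percentage. Go ahead as designed and use the pretreatment as the low droplet reference for automated scoring.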